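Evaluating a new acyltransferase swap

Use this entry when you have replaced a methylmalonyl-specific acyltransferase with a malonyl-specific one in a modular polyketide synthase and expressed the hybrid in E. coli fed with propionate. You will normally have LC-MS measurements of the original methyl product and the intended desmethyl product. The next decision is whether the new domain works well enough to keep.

1. Withhold judgment on propionate-only cultures, because scarce malonyl-CoA can make good domains yield mostly methyl product.
2. Express Rhizobium trifolii matC and matB, because malonate needs importing and activating.
3. Induce with 20 mM neutralized sodium malonate present, which can shift the ratio over a hundredfold. Retain 20 mM propionate for the other modules.
4. Include controls lacking the genes, malonate or both, to establish why desmethyl titre rises.
5. Assess the supplemented cultures. Domains may respond differently, so confirm increased malonyl-CoA by LC-MS before rejecting one.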